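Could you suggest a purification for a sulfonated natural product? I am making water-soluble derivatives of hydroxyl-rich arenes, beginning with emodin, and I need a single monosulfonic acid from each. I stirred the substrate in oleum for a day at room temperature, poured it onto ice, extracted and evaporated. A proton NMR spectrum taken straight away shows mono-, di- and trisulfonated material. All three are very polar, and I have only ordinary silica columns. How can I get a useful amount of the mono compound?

Stir the entire crude in acetonitrile/hexane at room temperature for about three hours before you separate anything. With emodin, both the di- and trisulfonated compounds shed their extra groups in that time, leaving essentially one monosulfonic acid.

Sulfonation is reversible, and once excess sulfur trioxide is gone the groups can leave, presumably by acid-catalyzed hydrolysis. You might expect only the most labile group to go, leaving a stubborn disulfonic acid, but none persists. Running a column now would mean discarding material that is about to become your product.

1. Keep your reaction conditions, using about 8 mL of oleum per mmol for 24 hours. Quench on ice, extract with ethyl acetate, dry and evaporate.
2. Record a spectrum at once, and write down the time since the quench.
3. Begin the acetonitrile/hexane stir without neutralizing or rigorously drying the residue, since leftover acid and water may drive the change.
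4. Sample at one and three hours. Include both liquid layers and any solid, because a compound that has changed phase can appear to have reacted.
5. Divide a resolved integral for each species by its proton count, then normalize: xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ). Check against an internal standard that the mono compound increases. If the parent arene grows, the reversal is going too far.
6. When the polysulfonated signals are gone, run silica with 10:1 ethyl acetate/ethanol. Expect roughly three quarters of the theoretical yield.
7. Confirm three aromatic protons and [M−H]⁻ at m/z 349.00, and locate the group by two-dimensional NMR.

The evidence is limited to emodin, and the contributions of solvent, acid and water have not been separated. Give each of your other arenes its own time course to find whether it converges and when to stop.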